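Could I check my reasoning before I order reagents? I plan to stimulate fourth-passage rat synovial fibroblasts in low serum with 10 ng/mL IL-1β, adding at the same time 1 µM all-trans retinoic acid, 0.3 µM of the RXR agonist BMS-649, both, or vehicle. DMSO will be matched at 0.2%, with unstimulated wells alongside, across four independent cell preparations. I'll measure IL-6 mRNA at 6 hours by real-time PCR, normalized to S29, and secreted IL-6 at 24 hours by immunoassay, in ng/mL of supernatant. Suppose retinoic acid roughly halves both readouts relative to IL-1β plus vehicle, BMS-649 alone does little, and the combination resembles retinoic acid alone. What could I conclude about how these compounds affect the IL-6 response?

Lower IL-6 per millilitre could mean fewer living cells, so toxicity deserves consideration first. To explain the result, roughly half the cells would have to be lost or disabled. Low serum leaves more retinoic acid unbound, but 1 µM for a day is normally well tolerated by fibroblasts, and IL-1β activates these cells rather than killing them. Cell loss would also remove S29 along with IL-6 mRNA, so it would not readily halve their ratio at 6 hours.

The vehicle and normalizer could also contribute. DMSO can dampen inflammatory signalling, but 0.2% is modest and matched throughout. S29 would have to double to create the mRNA result, which is unlikely and would not explain the fall in secreted protein.

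Finally, light and adsorption to plastic can deplete retinoids, especially with little serum present. Such losses would weaken suppression rather than create it. They matter mainly for the negative BMS-649 result, although 0.3 µM should leave a comfortable margin for a potent RXR agonist.

The supported conclusion is that retinoic acid suppresses IL-1β-induced IL-6 by about half, acting at least partly by lowering its mRNA. At the dose tested, RXR agonism neither reproduces nor enhances that effect. This pattern is compatible with action through retinoic acid receptors, but establishing that would require an antagonist or knockdown. It also leaves open whether transcription or mRNA stability changes, and whether BMS-649 would cooperate with a lower retinoic acid dose. The plan is sound for the question asked.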